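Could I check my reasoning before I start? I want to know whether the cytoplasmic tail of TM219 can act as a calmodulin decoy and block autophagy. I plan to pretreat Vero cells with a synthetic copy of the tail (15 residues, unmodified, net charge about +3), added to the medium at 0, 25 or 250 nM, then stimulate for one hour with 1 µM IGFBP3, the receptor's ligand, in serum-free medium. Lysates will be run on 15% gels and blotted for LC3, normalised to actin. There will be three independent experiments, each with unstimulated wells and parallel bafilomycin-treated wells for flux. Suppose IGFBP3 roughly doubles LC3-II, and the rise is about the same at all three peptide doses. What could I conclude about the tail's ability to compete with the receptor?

Let's draw the cell with the peptide outside and calmodulin inside. IGFBP3 reaches its receptor directly from the medium, whereas our decoy has to survive peptidases and then cross a membrane. An unmodified 15-mer with a charge of +3 is a poor candidate for that. Typical penetrating peptides carry much more charge or are strongly amphipathic, and even they are usually used at micromolar concentrations, with much of the uptake trapped in endosomes. We should expect only a small fraction of our dose in the cytosol.

How much would we need? Cellular calmodulin is roughly several micromolar or more. Much of it is already occupied, but that bound pool can replenish what a decoy removes. Even full equilibration at 250 nM would probably sequester only a small share, and realistic delivery leaves us orders of magnitude short. The receptor's own tail also sits at the membrane, possibly clustered, so the competition is unequal. Our three doses differ in the medium, but may all be effectively zero at the target.

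We should also ask whether the baseline cancels. Serum withdrawal can raise LC3-II by itself, and a starvation-driven rise might ignore the peptide. If the unstimulated wells get the same serum-free hour, that is accounted for, and the bafilomycin wells will distinguish increased formation from blocked degradation. Neither control tells us whether the peptide got in.

So we could conclude only that adding up to 250 nM of this peptide to the medium doesn't detectably alter the LC3-II response. We couldn't conclude that the tail is unable to compete, because a flat result is expected either way. To test that, we should express the tail as a fluorescent fusion or deliver it at micromolar levels by electroporation or a penetrating tag, confirm cytosolic delivery and calmodulin binding, and compare it with a non-binding mutant.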